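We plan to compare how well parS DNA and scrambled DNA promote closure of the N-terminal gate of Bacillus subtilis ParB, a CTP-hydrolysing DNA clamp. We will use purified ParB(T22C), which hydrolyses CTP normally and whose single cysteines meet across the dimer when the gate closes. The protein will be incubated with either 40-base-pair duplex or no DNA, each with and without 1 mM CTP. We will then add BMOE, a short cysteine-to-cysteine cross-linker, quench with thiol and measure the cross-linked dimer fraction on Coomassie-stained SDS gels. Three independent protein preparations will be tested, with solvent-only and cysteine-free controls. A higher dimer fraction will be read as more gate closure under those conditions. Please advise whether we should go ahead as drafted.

Let's start with whether the CTP could run out, since this protein hydrolyses it. From what I know of ParB, turnover is slow, around one CTP per protein per minute or less, even with parS. At a typical Coomassie-friendly concentration of 10 µM, a ten-minute incubation consumes at most about 100 µM of your 1 mM. That leaves nucleotide well above its binding constant, with too little CDP to compete seriously, so I would drop that worry.

Could the duplex run out instead? If every closed clamp stayed on parS, a small amount of DNA would cap the signal. But ParB clamps slide away after closing, and on a 40-base-pair duplex they should simply fall off the end. Each site can therefore work repeatedly. The opposite problem would be spontaneous closure filling the signal before parS has any chance to matter. However, closure with CTP alone is slow, and hydrolysis allows reopening, so the population should settle at a level that reflects the closing rate. A hydrolysis-dead mutant might creep towards saturation, but yours turns over normally.

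The more interesting question is whether BMOE manufactures the result, because it irreversibly traps any gate that flickers shut. Maleimides at around a millimolar react with exposed thiols within seconds, whereas the closed state lasts on the order of a minute or longer. Meanwhile, the cysteines on an open gate each acquire their own BMOE and can no longer join. That competition makes the reaction close to a snapshot. It may keep the maximum below 100%, but it should not reverse the ranking. Collisions between separate dimers are also unlikely to outrun this capping at micromolar protein concentrations, and your samples without CTP would reveal that background.

Finally, scrambled DNA covers nonspecific DNA effects, the solvent control covers disulfide dimers, and the cysteine-free protein covers off-target linking. You are only claiming relative closure under these conditions, which is what the assay measures. I am confident in the design and expect parS with CTP to give clearly the most dimer. Go ahead as drafted.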